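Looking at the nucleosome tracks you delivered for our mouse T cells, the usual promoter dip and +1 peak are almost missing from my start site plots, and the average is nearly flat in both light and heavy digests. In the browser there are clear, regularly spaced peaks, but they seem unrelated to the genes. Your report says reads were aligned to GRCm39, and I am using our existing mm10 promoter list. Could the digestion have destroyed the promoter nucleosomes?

Digestion is very unlikely to be the cause. The problem is almost certainly that your promoter list uses mm10 (GRCm38), while the tracks use GRCm39 (mm39). Coordinates differ between these assemblies, so your plots are centered on the wrong places and average out flat. That also explains well-spaced peaks that seem unrelated to genes in both digests.

1. For a quick check, load the tracks with the browser set to mm39 and its own gene annotation. Actb or Cd3e should show a promoter dip with nucleosomes phased downstream.
2. Rebuild your list from a GRCm39 annotation, such as GENCODE M27 or later. To keep a custom list, use UCSC liftOver with the mm10 to mm39 chain and check for unmapped entries.
3. Make sure chromosome names match (chr1 versus 1), and that minus-strand genes use their higher coordinate as the start and are flipped in the plot.
4. Replot 1 kb either side of the start sites. Expect a dip just upstream and a +1 peak roughly 100 to 150 bp downstream, clearest at expressed genes.

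If the average is still weak, plot the most highly expressed quarter of genes separately, since silent promoters dilute the pattern. Should the rest of your project depend on mm10, ask us about realigning the reads to it. Neither route needs new samples or sequencing.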